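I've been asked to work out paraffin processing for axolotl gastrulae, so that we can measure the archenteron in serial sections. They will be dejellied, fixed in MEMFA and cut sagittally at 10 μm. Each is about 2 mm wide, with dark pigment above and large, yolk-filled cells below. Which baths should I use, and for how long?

Size suggests short baths, but much of this specimen is packed storage material. Such material may trade one liquid for another slowly, leaving the middle unready for embedding. Here, alcohol lingering in yolk could exclude wax. The archenteron floor would break away, and I would overestimate the cavity.

For early Xenopus embryos, one laboratory reports better sections after overnight xylene, despite its reputation for embrittling tissue. Slow exchange is probably why, but that is untested, and for axolotl I have only a suspicion.

I'll give spare embryos 24 hours in 70% ethanol, then an hour each in absolute ethanol and isopropanol. Half will get 30 minutes in xylene and half 12–16 hours, and all will get one hour in wax at 65°C. If the overnight group yields more intact sections per embryo, I'll clear the real specimens overnight.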